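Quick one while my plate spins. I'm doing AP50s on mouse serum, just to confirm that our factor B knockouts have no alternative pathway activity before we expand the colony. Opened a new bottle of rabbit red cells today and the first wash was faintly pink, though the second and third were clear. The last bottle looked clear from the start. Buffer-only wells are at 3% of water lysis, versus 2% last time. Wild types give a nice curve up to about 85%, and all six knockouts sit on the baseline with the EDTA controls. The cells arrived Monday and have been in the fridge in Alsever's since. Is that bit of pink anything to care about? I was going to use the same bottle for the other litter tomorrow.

No, that bit of pink is nothing to worry about. Rabbit red cells are fragile, and a few lyse during shipping and storage, releasing hemoglobin that comes off in the first wash. Your later washes were clear, and 3% background versus 2% is ordinary variation. With wild types reaching 85% and all six knockouts sitting with the EDTA controls, the assay is working and the knockouts have no detectable alternative pathway activity.

Go ahead and use the same bottle tomorrow. Keep the stock in Alsever's in the fridge, wash just what you need until the supernatant is clear, and adjust the suspension to your usual water lysis reading. Run the same controls, including a wild type. I'd only replace the bottle if the washes stayed pink after three or four rounds or the buffer-only wells climbed toward 10%.

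Handle the next litter's sera just as you did the wild types, keeping them cold and avoiding repeated thaws, since mouse complement loses activity easily and a mishandled sample can look like a knockout.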